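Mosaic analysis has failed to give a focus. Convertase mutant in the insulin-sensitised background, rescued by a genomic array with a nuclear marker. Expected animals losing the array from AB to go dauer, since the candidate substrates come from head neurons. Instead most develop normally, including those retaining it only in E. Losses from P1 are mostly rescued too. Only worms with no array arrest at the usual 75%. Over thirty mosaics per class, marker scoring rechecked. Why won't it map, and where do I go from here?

It probably won't map because several tissues can each supply enough activity. In insulin-dependent dauer formation, a transgenic convertase can rescue from the intestine even when its substrates come from neurons, which fits your AB losses and E-only animals. Your 75% arrest without the array argues against maternal rescue, and more mosaics of the same kind are unlikely to help.

My best bet is that the convertase is secreted and meets its substrates after release, with array overexpression letting even a minor source suffice. That mechanism is unproven, and for other phenotypes convertases can rescue fully from particular neurons and fail elsewhere, so test it for yours. Next is that it works inside several tissues, each processing its own insulins, as both neurons and intestine make them. Less likely are undetected array-bearing neurons or perdurance after loss, which would hardly rescue most E-only animals.

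I would first express it at single copy from neuronal (rab-3), intestinal (ges-1) and body muscle (myo-3) promoters. Muscle is the informative one, provided it normally expresses neither the enzyme nor your candidates. Even partial rescue from there favours a travelling enzyme, whereas rescue only from neurons and intestine leaves both explanations open. No tissue is a safe negative control, so use non-transgenic siblings. Follow up with an ER-retained or membrane-tethered version, remembering that failure only counts if it still matures and is active. Include a catalytically dead control, and score about a hundred animals per line in three blind trials, side by side because dauer frequency is so temperature sensitive.

Meanwhile, tag the endogenous gene to see where it is made. Use mCherry or another acid-tolerant fluorophore, placed clear of the signal peptide and prodomain, and look in the coelomocytes. Signal there without local transcription supports secretion, although a cleaved tag can do the same.

To find which source normally matters, flox the endogenous gene and delete it in neurons, intestine and both. Arrest after neuronal deletion alone would mean the array masked a real focus, while arrest only in the double means redundancy. If neither arrests, add hypodermis, with ubiquitous Cre as your positive control. Then test the substrate link by comparing cleavage of a tagged neuronal candidate in mutant and intestine-rescued animals, alongside an uncleavable control. Run reducing and non-reducing gels, since reduction can hide a failed cut far from the tag.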